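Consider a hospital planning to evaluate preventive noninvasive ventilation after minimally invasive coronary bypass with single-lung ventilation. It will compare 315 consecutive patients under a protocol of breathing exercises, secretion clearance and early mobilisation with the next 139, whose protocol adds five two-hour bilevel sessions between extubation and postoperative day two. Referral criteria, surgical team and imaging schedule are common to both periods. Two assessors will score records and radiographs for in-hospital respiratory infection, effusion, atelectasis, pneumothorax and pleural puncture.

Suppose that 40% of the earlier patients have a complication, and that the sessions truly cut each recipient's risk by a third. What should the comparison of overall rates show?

Your endpoint responds to radiographic shadows, pleural air and clinicians' decisions to diagnose or drain. Surgery and single-lung ventilation can produce these findings before any session begins, which would dilute a benefit confined to later events. However, you have stipulated a one-third cut in overall risk, so that dilution is already included. Only substantial non-delivery would shrink it further: if roughly 10% missed the sessions, the rate would be about 28%.

Positive pressure can also temporarily open collapsed lung, flattering a film taken just after a session. This would have to erase many patients' only finding across the whole admission, which seems unlikely with later imaging and several qualifying complications.

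If the sessions did nothing, you would expect about 40% again, apart from drift such as growing surgical experience. Common referral criteria, team and imaging limit that drift, and nothing given suggests a shift approaching 13 points, although a trend within the earlier 315 would be worth checking.

You should therefore see about 27% against 40%, or roughly 37 of 139 against 126 of 315, a risk ratio near 0.67. The difference of about 13 percentage points would have a rough 95% interval of 4 to 22, with about 80% power. The benefit should usually be visible, though sequential cohorts alone cannot prove its cause.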